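A parasitologist would naturally assume that DNA from cleaned Eimeria oocysts, the parasite's egg-like stage, is Eimeria DNA. I read that straight after harvest almost none of it may be. DNA from the host and gut bacteria probably comes through the cleaning and swells the yield.

People isolating magnetic particles from bacteria put similar trust in total iron. However, intact cells stay with the particles through repeated magnetic washes, which is probably why worse cell breakage can give a better apparent yield. What I take from both is that surviving a cleanup doesn't establish a material's identity.

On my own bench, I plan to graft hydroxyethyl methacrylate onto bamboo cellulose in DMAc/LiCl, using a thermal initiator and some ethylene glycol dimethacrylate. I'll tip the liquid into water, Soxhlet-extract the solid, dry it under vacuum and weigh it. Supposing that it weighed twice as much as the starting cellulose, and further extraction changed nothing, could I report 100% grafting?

My balance is even less selective than a DNA or iron assay. The dimethacrylate could tie monomer into free gel particles, which would accompany the cellulose as whole bacteria accompany magnetic crystals. Constant mass would show only that nothing more dissolves. I could claim retained polymer, but calling it all graft might be a large overestimate.

I know that with dimethylaminoethyl methacrylate and a crosslinker, microgel can make up most of the apparent grafting, and that its 30 µm particles are separable before water traps them. My monomer may give a different amount or size of gel, so I need a test.

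I'll view a drop under dark field, then dilute a measured portion fivefold with DMAc/LiCl, centrifuge at 1,450 × g for 10 minutes and filter at 10–16 µm. If particles persist, I'll dilute further and spin longer. After precipitation and washing, I'll compare its infrared ester/cellulose ratio with that of an unseparated portion. A marked drop, with a cellulose-free pellet, would mean abandoning the crude weight gain and reporting the soluble fraction's ratio and the gel mass separately.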